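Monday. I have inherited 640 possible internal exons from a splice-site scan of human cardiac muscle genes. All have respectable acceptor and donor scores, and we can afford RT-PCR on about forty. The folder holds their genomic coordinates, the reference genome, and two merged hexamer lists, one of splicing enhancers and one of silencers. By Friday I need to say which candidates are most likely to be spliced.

Most people would count motifs inside each candidate and sort. But that rewards anything lying in a uniformly favorable region. Real exons tend to differ from their own introns, whereas most pseudo-exons blend in, so I need the surrounding sequence too, above all for silencers.

I'll work on the sense strand and trim 3 nucleotides from each exon end. For background I'll take 100 intronic nucleotides per side, skipping the 20 before the exon and the 6 after it, where splice signals skew composition. For each list, I'll scan the three pieces separately and count every covered position once. With De as the covered fraction of the exon and Di as that of the pooled flanks, my score is (De − Di) / max(De, Di), or zero if both are zero.

I want positive enhancer scores and negative silencer scores. Exons under 46 nucleotides or introns under 126 get flagged as untested. Before ordering primers, I'll check that known exons separate from repeat-free pseudo-exons, which should average near zero.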